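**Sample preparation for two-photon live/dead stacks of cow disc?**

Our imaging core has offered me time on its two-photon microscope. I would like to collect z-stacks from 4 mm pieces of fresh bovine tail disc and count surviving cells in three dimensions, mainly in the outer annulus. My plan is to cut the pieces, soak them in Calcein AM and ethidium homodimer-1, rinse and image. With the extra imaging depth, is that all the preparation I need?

**Best answer**

You need a collagenase step before the dyes. With direct staining, most living cells in bovine outer annulus do not become green, although damaged cells take up the ethidium. Healthy tissue therefore scores as almost wholly dead. Deeper imaging cannot recover a cell that was never labelled, so changing microscopes leaves the problem in place.

Put the pieces in serum-free high-glucose DMEM with 1 mg/mL Collagenase P for 1 hour at 37°C. This lifts healthy outer annulus readings to around 90%. Then transfer each to 1 mL serum-free medium containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for another hour at 37°C, protected from light. Rinse twice with PBS and image at once, taking at least three fields per piece. Viability is 100 × green/(green + red).

Bring a fresh live piece and a killed piece from each region, as the killed one looks correct even when live staining fails. Digest those along with your samples, set laser power and gain on the pair, and keep those settings for every stack.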